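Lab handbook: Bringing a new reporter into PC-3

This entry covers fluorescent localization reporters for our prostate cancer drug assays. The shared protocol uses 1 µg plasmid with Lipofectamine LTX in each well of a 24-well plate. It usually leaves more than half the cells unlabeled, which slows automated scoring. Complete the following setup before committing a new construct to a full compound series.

1. Seed 50,000 cells per well, allowing triplicates for two harvests, so that conditions can be compared reliably.
2. Test 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid. This is the key step. PC-3 takes up abundant DNA, and the standard load probably activates defenses that limit expression, so 0.1 µg can label many more cells.
3. Use 2.75 µL LTX throughout. The low-dose recipe relies on the full lipid volume, and the higher ratio may itself help.
4. Add no carrier. It is also foreign DNA and could undo the improvement, though this is untested.
5. Assess positive fraction, intensity and viable number at 24 and 48 hours, because their optima can differ. Adopt the lowest dose at which the positive fraction remains at its peak and the reporter can be scored.
6. Assay interferon lambda across doses and in lipid-only wells to check immune activation. Downstream antiviral genes often stay elevated and conceal dose differences.
7. Repeat for each new construct or reagent, since evidence that the optimum transfers is limited.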